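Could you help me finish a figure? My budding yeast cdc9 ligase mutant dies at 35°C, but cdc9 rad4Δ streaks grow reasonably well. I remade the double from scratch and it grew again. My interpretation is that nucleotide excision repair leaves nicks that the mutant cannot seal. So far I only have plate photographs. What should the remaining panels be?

Make the next panel a Cdc9 immunoblot, since it determines what the plates mean. Ligase mutants are mutagenic and grow poorly, which favors variants that regain ligase. That could have happened in both of your constructions.

Grow wild type, cdc9 and the two photographed doubles at 25°C, then give them three hours at 35°C. Include a loading control and confirm that the single mutant has lost its ligase. If the doubles retain theirs, label the result as rescue associated with restored Cdc9 and set the nick model aside.

Next, show cdc9 rad2Δ, choosing RAD2 because RAD1 and RAD10 also serve recombination. No improvement there argues against your model. Add fresh tetrads, blotting any rare survivors. Finish with a backcross, RAD4 complementation and sequencing of cdc9, which help separate an acquired suppressor from an effect of the deletion itself.

Even a depleted band leaves other kinds of suppression open. Argue for your model only if ligase stays low, rad2Δ agrees, and rescue segregates with rad4Δ and is undone by RAD4.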